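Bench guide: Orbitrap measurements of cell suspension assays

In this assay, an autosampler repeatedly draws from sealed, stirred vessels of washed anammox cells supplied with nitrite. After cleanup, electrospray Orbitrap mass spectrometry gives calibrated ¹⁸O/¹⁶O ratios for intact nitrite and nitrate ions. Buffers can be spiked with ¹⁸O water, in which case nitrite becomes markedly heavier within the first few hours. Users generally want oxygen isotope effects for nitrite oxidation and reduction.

1. Split each cell preparation across unspiked, +25, +55 and +110‰ buffers in triplicate. Nitrite trades oxygen rapidly with water here, so calculated effects may vary with the spike, whichever instrument is used.
2. Model one vessel at a time, because a global fit to the lightest and heaviest buffers folds that error into the answer.
3. Inspect each parameter against buffer δ¹⁸O. Include the nitrate offset E = ⅔εoxidation + ⅓εwater, since combining terms does not guarantee that errors cancel.
4. Pool only when no dependence appears. Otherwise, quote the range as model uncertainty, which replication cannot remove.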